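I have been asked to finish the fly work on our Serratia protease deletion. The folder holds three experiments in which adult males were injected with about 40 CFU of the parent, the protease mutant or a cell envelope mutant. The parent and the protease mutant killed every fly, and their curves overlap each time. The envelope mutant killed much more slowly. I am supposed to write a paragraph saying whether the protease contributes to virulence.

Forty cells sounds like very few, but no fly survived the parent. A mildly impaired strain might overwhelm the flies just as well. The envelope mutant only shows that I can see a large defect, and three repeats could all be saturated alike.

I will dilute the parent in threefold steps until it kills about 90–95%, then compare all strains at that dose and at three times it. I need over 50 flies per group, independent cultures for repeats, and about four days of scoring to catch late deaths. I must plate each inoculum, because a slightly underdosed mutant would look attenuated. With a mean of m cells, a fraction exp(−m) of flies receive nothing, which is negligible at 10 CFU but 5% at 3.

At each dose I will run a log-rank test against the concurrent parent and report time to death and final survival. A defect at the lower dose alone would suggest a modest contribution, ideally confirmed by complementation. For now, my paragraph can only say that no difference was detected at 40 CFU.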